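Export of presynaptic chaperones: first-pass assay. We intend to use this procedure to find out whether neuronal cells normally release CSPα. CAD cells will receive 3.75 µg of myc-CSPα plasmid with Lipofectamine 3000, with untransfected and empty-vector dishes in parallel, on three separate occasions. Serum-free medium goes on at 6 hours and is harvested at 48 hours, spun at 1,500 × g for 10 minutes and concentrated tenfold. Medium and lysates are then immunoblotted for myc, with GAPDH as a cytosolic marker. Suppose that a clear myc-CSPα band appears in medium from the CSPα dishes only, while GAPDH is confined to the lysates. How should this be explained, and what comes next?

Your band could come from export or from damaged cells. Roughly a million cells contain 100–200 µg of protein, so 1% lysis would release 1–2 µg, about 0.1–0.2 µg per lane if you load a tenth. GAPDH should be detectable around that level. Membrane fragments can survive your spin, but the rupture producing them should also spill GAPDH, so lysis is an unlikely explanation provided a lysate dilution series confirms that sensitivity.

Overexpression is the other concern. Transfected cells might carry roughly ten times the native amount or more, potentially saturating palmitoylation and increasing release. To create export from nothing, though, it would have to open an otherwise unused route. CSPα normally occupies secretory vesicle and endolysosomal membranes, which already supply extracellular vesicles, so an inflated amount is more plausible than an entirely artificial process.

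I would read this as real export of myc-CSPα, probably at least partly in vesicles, with native release likely but its rate unmeasured. Next, blot for endogenous CSPα in medium from untransfected cells, using roughly ten times more material or greater and a knockdown control. Then titrate down the plasmid, and use a 100,000 × g spin, flotation and protease protection to identify the carrier.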